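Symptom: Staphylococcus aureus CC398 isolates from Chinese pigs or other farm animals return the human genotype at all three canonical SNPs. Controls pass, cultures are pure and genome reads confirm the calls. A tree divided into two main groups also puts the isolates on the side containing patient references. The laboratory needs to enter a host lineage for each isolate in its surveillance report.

The likely cause is a lineage that the assay does not distinguish. The SNPs recognise the livestock clade prevalent in Europe and North America. China has a separate animal-adapted clade, including pig MRSA, that types as human. Accepting that label, or splitting the tree in two, undercounts livestock association and can falsely suggest recent spread from people to pigs.

1. Add regional animal genomes to the reference set. This matters most. Include methicillin-susceptible isolates, which form most of the regional clade, along with farm worker, patient and international genomes.

2. Build a core-genome tree with recombination masked. Use the SNPs only to locate the classic livestock clade, which usually carries tet(M).

3. Annotate every clade with host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak.

4. Report regional livestock ancestry for isolates with human SNPs that cluster with animal isolates on a supported branch and lack a complete immune evasion cluster. Supporting genes are tet(L), aac(6')-aph(2'') and erm(B), often on one island, and sometimes fexA. SCCmec may partly resemble type IX.

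5. Report human association for isolates with human SNPs that cluster with human isolates. These generally retain immune evasion genes, and Chinese hospital CC398 MRSA typically carry a truncated type V SCCmec. Leave other placements unresolved.

6. Derive local markers from farm and hospital collections of the same period. Keep genes found in at least 70% of both isolates and sequence types in one setting and under 30% of both in the other. Farm-wide markers may largely reflect CC9.

7. Confirm that hosts and gene content agree across each clade. One gene is never enough: aac(6')-aph(2'') is common in hospital ST239 and ST5, and pig MRSA can lack fexA.

Few farm CC398 MRSA have been sampled, and the classic lineage could dominate some herds. Check current local animal isolates before assuming either predominates.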